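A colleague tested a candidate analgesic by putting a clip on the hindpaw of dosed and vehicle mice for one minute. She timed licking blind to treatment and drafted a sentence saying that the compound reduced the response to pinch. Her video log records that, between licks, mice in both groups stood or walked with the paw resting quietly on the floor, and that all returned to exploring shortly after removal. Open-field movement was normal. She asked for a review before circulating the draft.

Her analysis is appropriate. A decline in licking becomes misleading when an intensified response takes another form, chiefly vigorous shaking of the clipped paw, which seems to leave less opportunity to lick. Such mice also tend to go on licking for minutes after the clip is gone. In that situation, a licking total can make increased pain look like analgesia.

Here the log already says what filled the time between licks: the paw was resting quietly in both groups. There was no shaking or struggling to take the place of licking, and the prompt return to exploration leaves no lingering response to explain. Normal open-field movement also argues against sedation or weakness as the reason for the decline.

She should proceed with the usual comparison, using one licking duration per mouse and reporting the group difference with its confidence interval and the individual points. The videos do not need rescoring. Her sentence can stand, accompanied by the observations from her log and limited to the dose and stimulus she tested.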